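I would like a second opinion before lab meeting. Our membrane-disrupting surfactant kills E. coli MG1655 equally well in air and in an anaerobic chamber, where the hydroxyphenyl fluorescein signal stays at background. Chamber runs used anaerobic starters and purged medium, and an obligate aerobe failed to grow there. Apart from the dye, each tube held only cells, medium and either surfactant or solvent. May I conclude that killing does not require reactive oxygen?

You may. Unchanged killing is ambiguous when radicals were supposedly removed with dipyridyl, which can increase the radical signal and damage from a membrane-active agent. Evidence on that effect is mixed, so anyone using the chelator should check the signal in co-treated cells. Your tubes contained no added chelator, and you verified oxygen removal.

Calculate log10(solvent count / surfactant count) for each atmosphere, and present the replicates beside the fluorescence. Report that reactive oxygen is not required under these conditions, although it may still contribute in air.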